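How can the wrong answer earn the best score? When software searches a stained slide for the position of a small infrared image, it may use mutual information, which rewards any consistent pairing of pixel classes. Even tissue paired with bare glass counts, so a window straddling the tissue's edge can beat the true location.

Food scientists face a similar puzzle when they compress legume gels. Calcium thickens the starting suspension enough to trap air, and heating enlarges the bubbles. The gel can then test softer, probably because of these holes, and be misread as having a weaker protein network.

Each score responds to something besides the quality being judged.

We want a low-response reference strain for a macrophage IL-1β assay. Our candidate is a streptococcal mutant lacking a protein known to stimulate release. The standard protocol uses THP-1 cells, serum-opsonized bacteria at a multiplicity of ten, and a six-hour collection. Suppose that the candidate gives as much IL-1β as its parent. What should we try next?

Before rejecting a candidate on one number, ask whether an incidental trait could be holding that number up.

- **The score** is IL-1β release, like mutual information or hardness.
- **The intended property** is induction per bacterium, like correct position or network strength.
- **The incidental trait** is readiness to be ingested, like glass in the window or air in the gel.

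An opsonized mutant may enter macrophages in greater numbers, so a truly weak inducer could be discarded. This is only a hypothesis, since release sometimes ignores uptake and opsonization can itself reduce it.

The next experiment should test whether equal inputs give unequal intracellular doses. Measure IL-1β and uptake for both strains, opsonized and unopsonized. Allow 30 minutes for ingestion and an hour for antibiotic killing outside the cells, then wash, lyse and plate. If omitting serum reveals a deficit, do not yet credit uptake. Titrate the inocula and see whether the opsonized mutant also falls below its parent when their intracellular loads match.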